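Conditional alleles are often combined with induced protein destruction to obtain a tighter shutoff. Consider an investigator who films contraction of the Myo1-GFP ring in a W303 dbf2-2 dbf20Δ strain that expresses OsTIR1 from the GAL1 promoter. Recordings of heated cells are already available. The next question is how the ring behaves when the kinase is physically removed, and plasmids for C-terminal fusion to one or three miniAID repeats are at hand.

Most people would tag directly, then try the shorter cassette when that failed. Both fusions are lethal in this background, even uninduced, because the already impaired Dbf2 is the only source of an essential activity and cannot tolerate the addition.

The remedy lies downstream. Cross in CDC14-TAB6-1, a dominant allele that eases Cdc14 release from the nucleolus, and confirm it by sequencing. Only then integrate 3×miniAID, selecting at 25°C. Correct clones remain viable but cease multiplying on galactose with auxin. Film them beside an untagged strain with the same CDC14 allele.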